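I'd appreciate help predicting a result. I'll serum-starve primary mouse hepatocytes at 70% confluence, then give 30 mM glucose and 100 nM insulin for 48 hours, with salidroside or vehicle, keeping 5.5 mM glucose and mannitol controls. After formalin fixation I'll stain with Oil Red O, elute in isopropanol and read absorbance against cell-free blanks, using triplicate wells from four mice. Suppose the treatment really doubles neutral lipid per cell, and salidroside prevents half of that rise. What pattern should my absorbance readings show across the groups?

Your absorbance reflects lipid per cell, multiplied by the cells still attached, plus any dye retained elsewhere, so it helps to follow the lipid from the living cell to the reader.

The first place it can go is out of the well in dying cells. To erase a doubling, the model wells would have to lose half their cells relative to controls, and salidroside would have to remove a quarter to mimic its entire benefit. Neither is likely. Hepatocytes are routinely kept in about 25 mM glucose with insulin in this range, salidroside is generally well tolerated at usual culture doses, and mannitol covers the modest osmotic load. Insulin may even help attachment, slightly widening the difference. These cells barely divide, so starting at 70% confluence should not let one group outgrow another. A nuclear count before elution would show any meaningful imbalance.

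Next, formalin fixes the protein around the droplets and leaves the triglyceride in place. Brief exposure to the usual 60% isopropanol can remove a little lipid, but similarly across groups. The dye then partitions into the droplets roughly in proportion to their amount, and neat isopropanol recovers it. Some also sticks to plastic and to other cell material. Your blanks, stained and washed alike, remove most of the plastic contribution but not the cellular background. If that made up a fifth of the control signal, as a rough illustration, a true doubling would read as 1.8-fold and the salidroside group as 1.4-fold. The order and the fraction prevented would be unchanged.

You should therefore expect blank-corrected readings, relative to each mouse's 5.5 mM control, of about 1 for mannitol, 2 for high glucose plus insulin with vehicle, and 1.5 with salidroside. The rises may be somewhat compressed, but salidroside should sit about halfway between control and model.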